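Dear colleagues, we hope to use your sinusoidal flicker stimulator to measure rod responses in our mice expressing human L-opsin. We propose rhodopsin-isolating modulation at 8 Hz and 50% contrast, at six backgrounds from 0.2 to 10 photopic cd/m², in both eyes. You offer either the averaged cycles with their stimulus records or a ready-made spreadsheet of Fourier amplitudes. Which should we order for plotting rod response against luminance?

The spreadsheet describes each response by its size alone, over a range in which its character may change. A magnitude is identical for a signal and its opposite, so a response that fades and is replaced by one of reversed sign seems merely to dip and recover. Your plot could then suggest that the usual rod signal regains strength on brighter backgrounds.

With white noise at about 2.5 to 10 cd/m², rhodopsin stimulation in these mice can produce something very like an inverted cone response, not much smaller than the one from L-opsin itself. Inversion has appeared with sine waves too. A sign-reversing route through horizontal cells is only a proposed explanation, and labs don't all get the same result, so you'll need to establish whether and where it happens at 8 Hz on our instrument.

Order the averaged cycles, and add L-opsin-isolating and unmodulated runs at each background, keeping mean chromaticity matched. Repeat each stimulus, and refer phase to the pigment's excitation, never to a single LED. An inverted response should lie about half a cycle from the L-opsin response. Because a delay can mimic that at one frequency, include a second frequency as well. Settle polarity before plotting, restrict the rod curve to levels that behave like the dimmest, and report reversed levels on their own.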